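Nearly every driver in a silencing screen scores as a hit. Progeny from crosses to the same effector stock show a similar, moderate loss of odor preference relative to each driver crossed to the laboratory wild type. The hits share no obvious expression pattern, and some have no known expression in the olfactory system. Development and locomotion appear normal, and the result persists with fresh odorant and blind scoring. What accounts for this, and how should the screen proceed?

The effector stock is the likely cause, since every hit carries its chromosomes and none of the controls do. Either the effector leaks without a driver, or its insertion site or genetic background has a dominant effect.

Pause the screen and cross the effector to your wild type, testing those progeny alongside a few hits and their driver controls. The same deficit without a driver confirms it. An inactive effector can't replace this control, but one in the same site and background helps separate the causes, with normal behavior pointing to leak.

For background, backcross five or six generations, then retest, since active UAS-TNT may still reduce larval odor attraction by itself. If the deficit persists, pilot several odor concentrations and use the lowest at which all controls respond strongly and similarly, limiting conclusions to that dose. Failing that, change landing site or effector.

Then rescreen, requiring hits to differ from both parental controls, ideally adding an empty driver crossed to the effector. Keep the existing data, and first retest any drivers falling well below the screen median.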